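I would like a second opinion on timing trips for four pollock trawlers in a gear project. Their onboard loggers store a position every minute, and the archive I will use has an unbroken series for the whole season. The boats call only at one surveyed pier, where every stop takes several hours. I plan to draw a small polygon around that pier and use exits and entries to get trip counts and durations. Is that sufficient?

Yes, the polygon is sufficient. It fails when a vessel makes a call without leaving a record inside the zone, because the trips on either side then merge. That is a real concern with half-hourly pollock monitoring tracks, where some trips have no in-port record at one end.

Your archive has a position for every minute, and every call is a stay of hours at one known pier. Each call therefore leaves many records inside the polygon. There is no silence in which to hide a visit, no stop short enough to fall between fixes, and no other delivery site to overlook.

Draw the polygon around the surveyed berths, sort each boat's positions by time, and mark them as inside or outside. Start a trip at the last inside record before departure, and end it at the first inside record on return. Subtract the timestamps for duration and count the completed trips. With a tight polygon, travel to the berth is negligible. Go ahead with your script as planned.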